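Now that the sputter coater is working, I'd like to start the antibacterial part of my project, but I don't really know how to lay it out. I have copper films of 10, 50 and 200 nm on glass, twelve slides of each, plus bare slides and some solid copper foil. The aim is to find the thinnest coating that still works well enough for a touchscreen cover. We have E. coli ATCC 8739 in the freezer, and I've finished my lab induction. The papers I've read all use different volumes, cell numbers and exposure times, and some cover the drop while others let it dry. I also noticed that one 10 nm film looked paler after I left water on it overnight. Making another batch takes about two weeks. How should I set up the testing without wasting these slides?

I'd use a small drop that dries in room air, since that resembles touchscreen use, and work out the method on foil and bare glass first. Covered, 24-hour tests such as ISO 22196 would probably make all three films look equally good, and could strip the thinnest.

1. Cut the slides into 25 mm squares, scoring from the back. Per thickness, allow one slide for a pilot, six for the main test, three for wear and two spare.
2. Wash an overnight culture and resuspend it in PBS at about 5 × 10⁸ CFU/mL. Spread 2 µL over the central square centimetre, recording temperature, humidity and drying time.
3. Sample foil and glass at 0, 5, 15, 30 and 60 minutes. Vortex each piece in 10 mL of Dey-Engley neutraliser and plate dilutions, plus 1 mL undiluted. If drying alone costs much over one log, switch to 20 µL drops kept humid.
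4. Pilot the films, then choose two times that leave countable survivors.
5. Test three squares per thickness at both times on three separate days, which uses six standard slides each. Include foil and glass every time, and calculate reductions against glass at the same exposure. Set your pass mark beforehand, such as three logs within an hour.
6. Retest the wear pieces after 100 damp wipes, and try some with 0.3 g/L albumin in the inoculum to mimic light soiling.

The paler film probably oxidised or partly dissolved, so durability may be your real limit. Store the slides dry, use each square once, and try a tape test on an offcut. If copper lifts, add 2 to 3 nm of titanium underneath next time.

Measure light transmission before you start, because 200 nm will be opaque and 50 nm nearly so. Your next batch will probably need to span 5 to 20 nm, but wait for the pilot results before making it.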